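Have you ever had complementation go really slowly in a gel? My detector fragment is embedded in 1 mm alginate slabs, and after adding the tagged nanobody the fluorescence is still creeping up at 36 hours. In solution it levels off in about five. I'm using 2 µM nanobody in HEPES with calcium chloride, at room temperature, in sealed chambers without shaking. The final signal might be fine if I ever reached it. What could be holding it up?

My best bet is slow delivery of the nanobody into the slab. A protein that size takes a few hours to cross 1 mm even in water, and the gel and detector capture can stretch that to days. These are the causes I'd consider, in order:

1. Diffusion and capture are limiting. The detector consumes nanobody as it enters, so the reaction advances as a front, especially if the detector is well above 2 µM. Cast slabs 0.25 to 0.5 mm thick, expose both faces and rock them. Halving the thickness cuts the diffusion time about fourfold.

2. The bath is running low. A small chamber may hold barely enough nanobody, and the reaction then crawls as it runs out. Supply at least a fivefold molar excess over total detector, and try 5 to 10 µM.

3. The alginate is binding or excluding the nanobody. It is negatively charged, so it holds on to basic proteins. Check the tagged construct's pI, include 150 mM NaCl and try 1% alginate. Keep a few millimolar calcium present so the gel stays intact.

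4. The embedded detector reacts slowly. Gelation may have aggregated it, or oxygen may be short if this is a split fluorescent protein, whose chromophore needs it to mature. Leave some air headspace and keep the pH around 7.5.

The quickest test is to cut a slab after about six hours and image the cut face. Bright edges around a dark core point to transport, while uniformly dim fluorescence points to the reaction itself. Alongside, mix both partners into alginate just before gelling. If that levels off in about five hours, the chemistry is fine. Include a detector-only slab to rule out background drift.

For the next run, I'd use thin slabs, added salt and excess nanobody on a rocker. If that's still too slow, switch to small beads or 1% low-melting agarose, which has larger pores and little charge.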